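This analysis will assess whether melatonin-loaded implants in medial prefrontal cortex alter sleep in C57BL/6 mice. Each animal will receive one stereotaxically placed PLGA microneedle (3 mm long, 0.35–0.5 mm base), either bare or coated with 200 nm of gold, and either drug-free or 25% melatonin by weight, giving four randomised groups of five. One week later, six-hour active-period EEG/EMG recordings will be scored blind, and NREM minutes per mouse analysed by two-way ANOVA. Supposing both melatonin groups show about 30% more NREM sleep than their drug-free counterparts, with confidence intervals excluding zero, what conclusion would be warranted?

A needle 3 mm long and up to 0.5 mm wide is substantial relative to mouse medial prefrontal cortex. Some injury and gliosis will remain at one week, and the needle or its gold surface could alter local firing. However, each melatonin group will be compared with drug-free animals carrying the same geometry and coating, after the same surgery and recovery. Implant effects are therefore shared within each comparison. To mimic a drug effect, the disturbance would have to be consistently different in loaded needles, and a gold-specific disturbance could not explain the same increase with bare ones.

We will therefore conclude that melatonin-loaded implants increase NREM sleep by about 30% relative to matched drug-free implants, during the six-hour active-period window one week after placement. We will report the melatonin main effect, both within-coating differences with confidence intervals, and the interaction term. The effect would be present with either surface, although five mice per group cannot establish that its size is identical.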